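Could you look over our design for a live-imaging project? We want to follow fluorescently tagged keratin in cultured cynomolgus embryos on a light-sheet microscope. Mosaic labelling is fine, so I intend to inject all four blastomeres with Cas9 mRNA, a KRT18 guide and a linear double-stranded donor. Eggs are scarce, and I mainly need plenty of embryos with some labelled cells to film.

Labelled cells arise when a cut is repaired from your donor, and in cynomolgus embryos that succeeds most often after zygote injection. Unlike in mice, 2-cell injection does much worse, and 4-cell injection comes last despite being nearer genome activation.

Plan to inject when both pronuclei appear. Include CasRx mRNA at 100 ng/µl with three or four POLQ guides at 50 ng/µl apiece, which briefly restrains a rival repair pathway. This stage order is not established across genes, so keep your schedule only if it wins against zygotes run in parallel.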